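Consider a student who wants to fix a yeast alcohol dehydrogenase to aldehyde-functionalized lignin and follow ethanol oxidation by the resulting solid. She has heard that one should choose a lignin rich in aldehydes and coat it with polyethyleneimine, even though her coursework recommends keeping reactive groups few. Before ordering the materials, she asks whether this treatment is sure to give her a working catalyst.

No. Some enzymes stay almost inactive even on polyethyleneimine-coated lignin, but it is the right starting point. With a lysine dehydrogenase, sparsely functionalized lignin gives far less activity than dense lignin, although both bind nearly all the protein. Coating adds another two- to threefold, and also helps a transaminase. For her enzyme, she should bind equal loads to sparse lignin, dense lignin (about 1.5 mmol/g aldehyde) and coated dense lignin, then assay the washed solids, because uptake cannot rank them. She should expect the coated one to lead, and keep it unless another proves more active.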